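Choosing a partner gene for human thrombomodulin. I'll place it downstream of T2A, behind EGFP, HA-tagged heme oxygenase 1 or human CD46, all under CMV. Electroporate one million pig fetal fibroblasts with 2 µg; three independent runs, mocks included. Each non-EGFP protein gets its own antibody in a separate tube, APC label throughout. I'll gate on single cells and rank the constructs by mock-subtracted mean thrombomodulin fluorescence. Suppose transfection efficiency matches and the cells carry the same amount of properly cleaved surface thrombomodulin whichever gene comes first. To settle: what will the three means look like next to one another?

I'll follow thrombomodulin from ribosome to detector. It could stay fused to its partner, miss the secretory pathway or be shed, but equal cleaved surface protein is stipulated, so those losses are already accounted for. The proline left by T2A departs with the signal peptide, making the mature protein identical in all three cases. Harvesting could clip some off, but should remove the same fraction from each.

Next comes staining. Could antibody affinity masquerade as an expression difference? It could if I compared the HA or CD46 signal with thrombomodulin. My ranking, though, uses one antibody against one identical protein, so affinity and APC labelling cancel. The other antibodies sit in separate tubes, and only the HA tube needs permeabilising, so intracellular thrombomodulin stays uncounted.

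At the detector, I wonder whether a partner adds light that the mock cannot subtract. EGFP is bright, but is essentially unexcited by the red laser used for APC. Heme oxygenase makes biliverdin, which absorbs red light, but free biliverdin barely fluoresces and is readily reduced to bilirubin. Either would need to supply an appreciable fraction of a CMV-driven APC stain, and neither should come close. Finally, my single-cell gate includes untransfected cells, which dilute each mean equally because efficiency matches.

I expect three essentially equal means, all above mock, with any ordering reflecting run-to-run scatter. Thrombomodulin signal would give me no reason to prefer one partner, so I would choose on biological usefulness.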